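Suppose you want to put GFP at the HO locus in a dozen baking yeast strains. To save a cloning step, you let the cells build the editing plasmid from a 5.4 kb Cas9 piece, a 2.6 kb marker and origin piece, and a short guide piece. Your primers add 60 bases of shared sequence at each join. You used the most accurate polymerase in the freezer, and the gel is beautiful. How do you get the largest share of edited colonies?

Look at that 5.4 kb piece, whose ability to recombine rests on its last 60 bases at either end. Products this long can have incomplete ends, and you will never spot a 1% shortfall on your gel. The cell can circularize the marker and origin anyway, giving you a healthy colony with no Cas9 and no edit.

So ask whether the tips are there. Purify and dilute each piece, then run PCR with 20-mers matching the outer edges of its overlaps. Leave your long primers in the box, because they would write the missing bases back in. Run a blank too, and an assembled plasmid if you own one.

A band from the plasmid but none from your piece means you should switch enzymes. Return to the original template, try PrimeSTAR GXL, and test again. No band from either means you should troubleshoot the PCR.

You may sacrifice a little accuracy, so sequence plasmids you plan to reuse. This advice rests on little evidence and the mechanism is unknown, so see whether your own edited fraction rises.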